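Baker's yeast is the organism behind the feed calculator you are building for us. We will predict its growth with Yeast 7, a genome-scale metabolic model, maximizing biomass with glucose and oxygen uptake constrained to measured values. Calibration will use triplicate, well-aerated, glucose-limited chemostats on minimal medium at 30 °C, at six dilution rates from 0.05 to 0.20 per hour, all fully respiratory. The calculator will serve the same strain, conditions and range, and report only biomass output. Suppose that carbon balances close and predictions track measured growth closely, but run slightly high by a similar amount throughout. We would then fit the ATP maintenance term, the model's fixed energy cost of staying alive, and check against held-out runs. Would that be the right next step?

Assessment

The shape of the error is informative. Maintenance takes a fixed amount of ATP per gram of cells per hour, and in fully respiratory growth that costs a nearly fixed amount of glucose. Setting it too low therefore raises predicted growth by about the same amount at every dilution rate. An error in growth-associated energy cost or respiratory efficiency would instead tend to widen across your fourfold range. Your offset fits maintenance well.

The oxygen constraint deserves a thought, because it also limits how much ATP the model can obtain by respiration. If you raised maintenance beyond what the measured oxygen supports, the model could start making ethanol that your cultures do not produce. But your carbon balances close and the cultures are fully respiratory, so the measured oxygen should already cover their real energy needs. A small correction toward measured growth should leave any such discrepancy near measurement error.

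The fitted term will also absorb other small biases, such as a slightly inaccurate biomass composition. That would matter if you wanted a true physiological maintenance cost or reliable internal fluxes. You only need biomass output for the same strain, medium and temperature, so compensation of that kind does no harm, and held-out runs will show whether it predicts well. One parameter fitted across six rates in triplicate leaves little room for overfitting.

Maximizing biomass also assumes that the cells use glucose efficiently, which fails when baker's yeast begins fermenting despite having oxygen. However, you have established that it respires throughout 0.05 to 0.20 per hour, and the calculator stays within those limits. The same limits keep you away from near-zero growth, where maintenance needs can change.

Yes, fitting the ATP maintenance term and checking it against held-out runs is the right next step. I am confident that it suits both the error you describe and the use you intend, so go ahead as planned.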